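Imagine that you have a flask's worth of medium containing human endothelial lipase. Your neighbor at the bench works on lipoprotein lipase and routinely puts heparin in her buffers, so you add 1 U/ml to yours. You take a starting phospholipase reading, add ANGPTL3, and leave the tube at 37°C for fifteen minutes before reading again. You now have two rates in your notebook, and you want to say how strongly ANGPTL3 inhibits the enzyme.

You can expect to lose about half the activity even if ANGPTL3 does nothing. Heparin stabilizes your neighbor's enzyme, but it can hasten the inactivation of yours, bringing a half-life of some 25 minutes down to about 15. And ANGPTL3 probably is doing nothing, because that same dose prevents its action. An enzyme can be shielded from an inhibitor and still be less stable.

So set up two pairs of tubes, one pair with heparin and one without. Give ANGPTL3 to one member of each pair, and warm all four together. Within each pair, divide the rate with ANGPTL3 by its partner's rate and subtract the answer from one. That is your inhibition, because the partners have spent equal time in equal heparin. Dividing by the starting rate cannot give you this.

Now follow the two tubes lacking ANGPTL3 for an hour, and see when each reaches half its initial activity. Do make that measurement, since our knowledge here is slim and covers only unpurified, soluble enzyme at one heparin dose.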